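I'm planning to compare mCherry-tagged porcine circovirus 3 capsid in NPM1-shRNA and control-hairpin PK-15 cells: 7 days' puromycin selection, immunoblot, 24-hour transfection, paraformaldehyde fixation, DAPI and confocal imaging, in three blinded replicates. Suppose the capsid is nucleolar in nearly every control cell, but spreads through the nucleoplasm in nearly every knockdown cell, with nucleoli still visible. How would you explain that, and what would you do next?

My first thought is that NPM1 binds basic nucleolar targeting sequences, and circovirus capsid has an arginine-rich N-terminus, so losing NPM1 could release it into the nucleoplasm.

Could a week of knockdown instead shift the cell cycle? It could, but to explain this result, localisation would have to depend on phase and nearly every cell would have to occupy the unfavourable one. The controls presumably span interphase, yet almost all show nucleolar capsid, so I find that unlikely.

I also wonder whether the nucleoli have become generally poor at retaining proteins. Their visibility argues against wholesale disassembly, though subtler changes could make the dependence indirect. An off-target hairpin effect is possible too, but less likely given how well the phenotype fits NPM1's function.

Provided the blot confirms depletion, I would conclude that NPM1 is needed to concentrate the tagged capsid in nucleoli, while nuclear import persists. Next I would rescue with shRNA-resistant NPM1, expecting nucleolar localisation to return, and co-stain for fibrillarin, comparing nucleolar-to-nucleoplasmic ratios at similar mCherry levels. I would then test association by co-immunoprecipitation with and without RNase, and use purified proteins before claiming direct binding.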